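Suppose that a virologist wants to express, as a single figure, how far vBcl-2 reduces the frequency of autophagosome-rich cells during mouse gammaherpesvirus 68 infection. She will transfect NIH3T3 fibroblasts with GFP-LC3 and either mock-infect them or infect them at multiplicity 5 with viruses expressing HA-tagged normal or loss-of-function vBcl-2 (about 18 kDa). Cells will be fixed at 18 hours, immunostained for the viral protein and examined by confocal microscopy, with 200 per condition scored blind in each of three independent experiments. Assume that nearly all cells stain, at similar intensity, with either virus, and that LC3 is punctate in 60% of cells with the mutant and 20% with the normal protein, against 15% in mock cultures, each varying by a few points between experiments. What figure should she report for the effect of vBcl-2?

The obvious comparison is between the two infections, which differ only in whether vBcl-2 works. Autophagosome-rich cells fall from 60% to 20%, a drop of 40 percentage points, or 40/60 = 67% in relative terms. Similar staining argues against unequal infection or expression as the cause.

Could the HA tag weaken vBcl-2, so that this understates what the native protein does? That would matter if the tagged protein suppressed autophagy poorly. However, it already brings the frequency to within five points of the mock value. Even if untagged vBcl-2 removed all of the remaining response to infection, the reduction would only rise from 67% to 75%. Both viruses also carry the tag, which is only nine residues long, so its presence cannot by itself explain their difference.

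The straightforward reading therefore holds. She should report that vBcl-2 reduces the frequency of autophagosome-rich cells by about two-thirds relative to the loss-of-function mutant (from 60% to 20%, with mock at 15%), giving the variation across her three experiments.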